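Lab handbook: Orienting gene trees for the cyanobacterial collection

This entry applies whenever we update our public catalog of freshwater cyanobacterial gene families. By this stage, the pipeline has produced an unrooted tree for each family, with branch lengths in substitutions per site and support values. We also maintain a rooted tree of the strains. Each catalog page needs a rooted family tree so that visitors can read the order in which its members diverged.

1. **Give every family a minimal ancestor deviation (MAD) root.** For leaves i and j, let a be their last common ancestor under a candidate root, and let d be path length. MAD minimizes the root mean square of 2d(a,i)/d(i,j) − 1 across all pairs. We start here because horizontal transfer and reconstruction error barely disturb it, whereas both mislead rooting by reconciliation.

2. **Estimate transfers per leaf.** Reconcile the MAD-rooted tree with the strain tree by duplication-transfer-loss parsimony, and divide transfers by leaves. Record the costs used. Counts vary with costs and tree quality, so the following cutoffs are approximate.

3. **At about 0.05 or less, reroot by parsimony with loss 1, duplication 2 and transfer 5.** Allow 0.1 if the tree is nearly free of error. Reconciliation does well in this range, and a transfer cost of 5 locates roots better than the default of 3. Never lower it because transfer seems common. Cheap transfers may let wrong roots fit too easily, although that explanation is untested, as are costs above 5.

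4. **For all other families, publish the MAD root.** Tuning cannot rescue reconciliation here, and heavy transfer shifts its roots toward terminal branches. A score a few percent above the minimum is no reason to abandon MAD.

5. **Check root balance.** Divide the number of leaves on the smaller side of the root by the number on the larger side. Across widespread families, this should resemble the strain tree's ratio, provided transfers seldom cross its deepest split. Much lower values suggest misplaced roots, but agreement is only indirect evidence of accuracy.

6. **Annotate the limits.** Flag families with markedly unequal rates, since MAD depends on roughly clocklike evolution. State that our costs were chosen for root placement and may not improve event counts or inferred family origins.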